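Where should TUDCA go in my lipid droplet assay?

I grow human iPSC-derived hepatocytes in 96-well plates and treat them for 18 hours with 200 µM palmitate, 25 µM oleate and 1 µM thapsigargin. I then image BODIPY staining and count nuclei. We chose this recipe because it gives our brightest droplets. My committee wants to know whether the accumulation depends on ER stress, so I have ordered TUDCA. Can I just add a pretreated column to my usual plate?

Best answer: Give it most of a plate, because you need to vary the palmitate. A TUDCA dose that lowers lipid at 0–50 µM palmitate can do essentially nothing at 200 µM, even when the cells look healthy. Your extra column could give you a false negative.

At that load, fatty acids alone can supply over half the signal, which limits what undoing thapsigargin can achieve. That only partly explains the lost rescue. The chaperone might also be overwhelmed, but this is untested.

1. Prepare 0, 50, 100 and 200 µM palmitate, all with 25 µM oleate. Without oleate, thapsigargin alone leaves little lipid to rescue.
2. Give each load four treatments: fatty acids only (F), plus 1 µM thapsigargin (S), plus thapsigargin after pretreatment with 500 µM TUDCA (R), and plus TUDCA without thapsigargin.
3. Add carrier, TUDCA-only and thapsigargin-only wells. That makes 19 groups, or 57 wells in triplicate.
4. Measure lipid per cell at 18 hours. For each load, (S − F)/S is thapsigargin's share, and (S − R)/(S − F) is how much of that share TUDCA removes. Distrust the second ratio when S is near F.
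5. Treat 0 and 50 µM as your primary comparisons. Find the lowest load where S clearly exceeds F in a pilot, then confirm rescue there in independent experiments.

Check that nuclear counts hold steady and whether TUDCA lowers lipid without thapsigargin. Harvest a sister plate at about 4 hours for CHOP and spliced XBP1, which can fade by 18 hours. Unless TUDCA lowers them, unchanged lipid tells you little. For a positive control in the full cocktail, give 20 µM obeticholic acid 24 hours ahead.

Low-load rescue supports an ER stress contribution at those loads, though TUDCA has other actions. The cutoffs rest on narrow evidence, so let your pilot set them for your line and albumin ratio.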